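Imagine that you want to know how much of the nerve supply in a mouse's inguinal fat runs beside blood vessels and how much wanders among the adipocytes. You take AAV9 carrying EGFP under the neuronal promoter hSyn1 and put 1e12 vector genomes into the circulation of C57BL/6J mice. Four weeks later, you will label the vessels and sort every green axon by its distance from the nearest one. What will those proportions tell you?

They will tell you about the axons that turned green, and those may be very few. We call hSyn1 pan-neuronal, yet with systemic AAV9 in this tissue it can miss the sympathetic fibres marked by tyrosine hydroxylase, or TH, and the sensory fibres marked by CGRP. Perhaps the promoter is too restrictive, or perhaps the dose or batch makes too little reporter to fill thin axons. An anti-GFP antibody won't recover them. With EF1α driving the reporter, both classes appear, along with more non-neuronal background.

Now, laboratories do not all get the same result, so you have to look at your own vector. Inject a few mice, include a saline control for autofluorescence, and stain for GFP, TH and CGRP together. Follow each TH fibre and ask whether it is green. Then do the same for CGRP.

If both populations are well represented, stay with hSyn1. If they aren't, try EF1α with the same capsid, reporter, dose and route, and when it reveals the missing classes, use it for your vessel measurements.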